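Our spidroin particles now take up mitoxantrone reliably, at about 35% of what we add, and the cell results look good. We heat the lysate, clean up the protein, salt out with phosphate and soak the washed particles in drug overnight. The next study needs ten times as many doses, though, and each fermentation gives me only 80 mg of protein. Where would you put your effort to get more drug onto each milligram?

I'd put the effort into the loading buffer first. Mitoxantrone is cationic and binds largely by charge, so residual phosphate salts or low pH can hold uptake down. The 35% alone doesn't tell you whether the particles are full.

1. Wash into water, then compare 5 to 10 mM buffers at pH 6.5, 7.4 and 8, using about 0.5 mg of particles per tube. Check the pH after adding the drug, since its hydrochloride salt can shift it.
2. In the best buffer, offer 0.05, 0.1, 0.25, 0.5 and 1 mg of drug per mg of protein. If the bound amount keeps rising, use more drug in a smaller volume. Judge by micrograms bound per milligram, since protein is your scarce ingredient.
3. If loading plateaus early, try adding drug before salting out, which may trap it inside, although high salt weakens charge binding.
4. Purify part of your next pellet by propionic acid extraction and anion exchange, without heat or guanidine. This can give larger, porous, more negative particles that bind more cationic drug, possibly because the protein packs differently. Any gain is probably under twofold and may not hold for your silk and drug, so compare loading side by side.
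5. If your particles are neutral or positive, a negatively charged variant is the longer-term option. Measure their zeta potential, since the soluble protein's charge can mislead.

Use low-binding tubes and include particle-free controls, because adsorbed or precipitated drug looks like uptake. Recheck size, release and cell killing at matched drug doses, as heavily loaded particles can clump or release faster.

Tenfold from loading alone is optimistic unless you are far below saturation. Check for protein lost in the heat pellet and salting-out supernatant, and plan on pooled batches or fed-batch fermentation for the remainder.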